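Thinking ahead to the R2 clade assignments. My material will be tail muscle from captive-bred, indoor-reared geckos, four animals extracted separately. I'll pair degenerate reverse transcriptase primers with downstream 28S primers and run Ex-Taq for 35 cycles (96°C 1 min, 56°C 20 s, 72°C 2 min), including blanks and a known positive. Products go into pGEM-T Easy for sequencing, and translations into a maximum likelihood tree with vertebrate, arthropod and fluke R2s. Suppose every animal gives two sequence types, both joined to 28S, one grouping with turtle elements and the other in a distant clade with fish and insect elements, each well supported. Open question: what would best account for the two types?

The first thing I'd weigh is whether both sequences belong to the gecko. Degenerate primers and conserved 28S primers could amplify a fluke's R2, and neither clean blanks nor a short 28S junction would exclude that. But it would require parasite DNA in the tail muscle of all four animals. Flukes need intermediate hosts that indoor-bred geckos rarely encounter, and neither type groups with your fluke references. Feeder insect DNA is also an unlikely source in four separate, cleanly dissected muscle samples.

Nor is grouping with fish and insects suspicious in itself. The major R2 clades predate the splits between many animal phyla, and lineages have been retained or lost unevenly, so distant hosts often share a clade while one genome can carry several. PCR errors or chimeras would not reproducibly create two deeply separated, well-supported types.

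The best explanation is that your geckos carry two anciently diverged R2 lineages, both inserted in their 28S rDNA arrays, and I'd assign each to the clade where it falls. Long-term vertical inheritance with differential loss accounts for this without requiring horizontal transfer, although these partial sequences won't show whether both are still active.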